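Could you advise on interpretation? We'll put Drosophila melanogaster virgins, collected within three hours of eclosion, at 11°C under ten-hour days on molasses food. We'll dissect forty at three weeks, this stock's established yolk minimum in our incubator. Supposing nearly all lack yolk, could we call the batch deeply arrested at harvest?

Yolk carried over from warm adult life is the obvious worry, but your females are too young at transfer to have any.

More interesting is the weeks-long treatment, since an effect can wear off while its trigger continues. Mood-inducing clips, for instance, sway choices less with repetition, for unknown reasons. In chilled flies, about half have yolk at one to two weeks, few near three, and half again by six to nine, probably because arrest weakens.

That misleads only when sampling misses the strain's temporary window, and your date is already matched to it. So yes, you could. Dissect as planned, count any female with a chamber at stage 8 or beyond as positive, and report deep arrest at three weeks.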